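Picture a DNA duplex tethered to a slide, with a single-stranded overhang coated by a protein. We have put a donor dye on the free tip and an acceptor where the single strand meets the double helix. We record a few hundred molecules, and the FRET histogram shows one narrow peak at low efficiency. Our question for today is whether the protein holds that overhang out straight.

So far, you know only that the tip was not seen near the junction. It could be bending back to another spot on the duplex. Transfer falls steeply with distance, and moving a dye four or five base pairs carries it nearly to the opposite face of the helix, which can turn faint blips into large excursions. So leave the donor alone, build versions with the acceptor about four and eight base pairs inside, and compare individual traces from all three under identical conditions before you call the overhang extended.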